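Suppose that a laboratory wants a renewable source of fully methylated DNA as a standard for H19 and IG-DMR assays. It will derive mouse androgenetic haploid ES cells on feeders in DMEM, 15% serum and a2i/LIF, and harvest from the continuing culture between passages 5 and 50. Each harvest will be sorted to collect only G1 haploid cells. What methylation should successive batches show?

The obvious concern is dilution by feeder DNA, but the haploid sort excludes the feeders.

Less obviously, the plan treats an inherited mark as permanent while prolonging the conditions used to establish the cells. Such marks must be copied at each division, and even a small shortfall in a given environment accumulates into a large difference.

The marks here are the paternal imprints at two differentially methylated regions, and both erode in serum plus a2i, probably because of the serum. Early batches should be highly methylated and later ones progressively less so. Samples normalised to a late batch, taken as 100%, would appear more methylated than they are.

The laboratory should keep a2i/LIF (1.5 µM CGP77675, 3 µM CHIR99021, 1,000 U/mL LIF) from the day of plating, but end the serum after one or two passages. That brief exposure is necessary, as outgrowths raised without it fail to passage. All further growth should be on feeders in serum-free N2B27 with the same three additives. Each batch should then be bisulfite sequenced at both regions and assigned its measured value.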